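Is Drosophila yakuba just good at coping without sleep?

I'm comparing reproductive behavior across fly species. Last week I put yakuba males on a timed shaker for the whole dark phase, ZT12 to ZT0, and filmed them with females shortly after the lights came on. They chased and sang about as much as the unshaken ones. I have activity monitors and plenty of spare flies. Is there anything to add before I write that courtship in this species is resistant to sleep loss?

Try a longer window first. Even melanogaster males court about normally after the night you describe, so your result cannot show that yakuba is special. In melanogaster, moving those 12 hours to ZT16-ZT4 lowers courtship, and extending them to 16 hours impairs it badly. Arousal at dawn might hide moderate sleepiness, though that idea is untested.

I would proceed like this.

1. Run ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4, shaking for about 15 seconds of each minute. That gives you both durations at both end times. Include undisturbed males at each end time, and remember that a later window also means a later test, so you can't tell those two influences apart. If you can afford only one schedule, take ZT12-ZT4.

2. Add males shaken from ZT20 to ZT4 for 30 seconds per minute. Window length times fraction shaken comes to four hours, exactly as for ZT12-ZT4, and both groups finish together. If these males court much more than the 16-hour males, prolonged sleep loss is the likely cause. If both do equally poorly, you haven't excluded mechanical stress. Shaking controls a day earlier is a weaker check, since they get a night to recover.

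3. Wait about 30 minutes, then film for 10. Around 24 males per group is a reasonable start. Track walking as well. Some slowing is expected, but a motionless male tells you little about his interest in females.

4. Put parallel groups in your monitors. Measure sleep lost, then compare sleep after shaking with the same clock hours before deprivation. Flies can lose hours of sleep without rebounding, so loss alone doesn't establish high sleep need.

Treat all this as a pilot. The timing guidance rests on one melanogaster strain in small chambers with decapitated virgins, and yakuba may differ. Whatever you find, put the shaking hours in your conclusion.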